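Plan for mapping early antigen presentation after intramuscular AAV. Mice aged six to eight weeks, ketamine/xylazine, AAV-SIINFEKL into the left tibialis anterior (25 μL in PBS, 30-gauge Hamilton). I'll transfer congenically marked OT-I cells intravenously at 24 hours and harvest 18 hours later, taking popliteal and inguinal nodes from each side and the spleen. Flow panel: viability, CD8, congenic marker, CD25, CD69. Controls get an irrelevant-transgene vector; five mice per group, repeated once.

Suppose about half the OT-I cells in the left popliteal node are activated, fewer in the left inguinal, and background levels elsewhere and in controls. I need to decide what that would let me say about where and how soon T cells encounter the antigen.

My readout is surface CD69 and CD25, so I first ask what would raise them without SIINFEKL. Vector-induced interferon or needle injury could raise CD69, but would have to activate half the OT-I cells while sparing those in the same node of irrelevant-vector mice. With matched doses and preparations, that is implausible, and CD25 coexpression would further support antigen recognition.

Could the cells have been activated elsewhere and then moved? Newly triggered T cells are retained in lymphoid tissue, and 18 hours leaves little time for activation, exit and resettlement. Naive cells also rarely enter muscle. I can't see migration producing such a one-sided pattern with a quiet spleen.

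I would conclude that antigen is presented to CD8 T cells in the draining nodes, chiefly the left popliteal and less so the left inguinal, within 42 hours of injection. The encounters I measured happened between 24 and 42 hours, although presentation may have begun earlier, and dating its onset would need earlier transfers and harvests. I could say that presentation was undetectable at the other sampled sites in that window, but not which cells presented the antigen or whether it was made in the muscle or the node.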